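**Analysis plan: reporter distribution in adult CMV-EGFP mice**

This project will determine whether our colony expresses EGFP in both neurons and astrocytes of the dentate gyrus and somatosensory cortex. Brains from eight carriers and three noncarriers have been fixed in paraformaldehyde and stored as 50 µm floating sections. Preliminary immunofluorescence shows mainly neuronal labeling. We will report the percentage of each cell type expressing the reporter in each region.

**Primary safeguard.** No cell type will be classed as negative until heated and unheated sections have been compared. Routine staining of fixed brain can leave expressing astrocytes faint while neurons look excellent, probably through epitope masking. Taken at face value, that pattern would suggest silencing or promoter preference, even with clean controls and full antibody penetration.

**Retrieval.** Adjacent sections from every carrier and noncarrier will enter two arms. After washing and before blocking, one arm will be heated to 80°C for 15 minutes in 0.1 M Tris (pH 8.0) containing 50 mM glycine, then cooled and rinsed in 0.1 M phosphate buffer.

**Labeling.** Both arms will be blocked at 4°C for 12 hours with 10% horse serum and 0.4% Triton X-100 in phosphate buffer. Primaries will follow in the same solution for the same time and temperature, at a starting dilution of 1:1,000. Rabbit anti-GFP will be paired with anti-NeuN or anti-GFAP raised in another species. Cortex will also receive an S100β series because GFAP coverage there is incomplete. Washed sections will receive fluorescent secondaries at 1:1,000 overnight at 4°C before final washing and mounting.

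**Measurement.** We will score antibody signal, as heating may diminish native fluorescence. Confocal settings will suit dim astrocytes and remain constant. Each arm's noncarriers will define its threshold. The outcome will be the number of cells positive for both GFP and marker divided by all marker-positive cells, calculated by animal, region, cell type and arm.

**Decision rule.** Final percentages will come from heated sections if heating increases this fraction, noncarriers stay blank, and morphology and marker labeling are preserved. Without a gain, we will use unheated sections. Spare unheated tissue will be reserved for native fluorescence and heat-sensitive markers.

**Uncertainty.** Existing support is qualitative and may not extend to our antibody or fixation. We therefore assume no effect size and will report both arms.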